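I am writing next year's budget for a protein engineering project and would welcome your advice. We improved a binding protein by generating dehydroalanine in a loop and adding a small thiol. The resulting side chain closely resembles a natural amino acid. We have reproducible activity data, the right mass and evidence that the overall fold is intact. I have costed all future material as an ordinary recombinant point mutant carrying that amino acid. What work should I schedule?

Change the default budget to cover expression of the cysteine precursor plus chemical modification, and treat the point mutant as a possible saving.

Similar side chains do not make these proteins interchangeable. Your route produces both configurations at the alpha carbon and may subtly reshape the loop, while translation supplies only the L residue. The mutant could lose the whole improvement and some original activity too. Mass and overall folding cannot settle this. Little is known about how common such losses are or which explanation applies.

Schedule an early experiment in which the parent, the modified protein, the point mutant and the point mutant subjected to identical chemistry share one dilution series. Including the treated mutant tests for benefits from the procedure itself. Alongside it, try the modification at adjacent residues and check that the reagents leave the parent's mass unaltered.

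Release the chemistry funds only when the mutant matches the modified protein in dose response and mechanism. Until that happens, allow for LC-MS monitoring and an activity assay on each scaled batch, and explore related thiols for further improvement.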